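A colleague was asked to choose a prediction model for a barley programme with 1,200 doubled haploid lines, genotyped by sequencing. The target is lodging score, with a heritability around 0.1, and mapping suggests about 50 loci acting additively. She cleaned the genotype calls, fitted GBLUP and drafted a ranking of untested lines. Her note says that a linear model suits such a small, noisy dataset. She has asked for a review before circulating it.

When only about 50 loci control a trait, a handful usually carry much of its genetic variance. Trees can focus on them, while GBLUP shrinks all markers alike. A tuned random forest could therefore win despite additivity, and her small, noisy dataset favours it.

Evidence comes from livestock simulations, so she should simulate 50, 100 and 5,000 QTL on her barley genotypes. She should tune separately, then compare both models' correlations with true progeny breeding values across 20 shared replicates. Added QTL erode forest accuracy but scarcely affect GBLUP, so locus number should guide her choice.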